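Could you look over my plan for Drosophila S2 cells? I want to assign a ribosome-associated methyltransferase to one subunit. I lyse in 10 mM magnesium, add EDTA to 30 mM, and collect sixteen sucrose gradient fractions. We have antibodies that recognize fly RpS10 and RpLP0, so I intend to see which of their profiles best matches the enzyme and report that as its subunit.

Matching those profiles could label your enzyme a small-subunit binder when it has simply fallen off the ribosome. In human lysate, 30 mM EDTA appears to release virtually all RPS10 into the light fractions, along with part of RPLP0. Two released proteins can overlap there with no subunit present. That evidence is qualitative and limited to one human cell line and dose, so you need to test retention in flies.

1. Divide one lysate into untreated and EDTA-treated portions and spin them together. Make sure the sixteen fractions cover the whole tube, including the sample layer.
2. Recover RNA as well as protein, and find the subunits in each tube from absorbance and 18S and 28S rRNA. This is the step your assignment depends on. Use specific probes or RT-qPCR, because fly 28S is naturally cleaved into two pieces that run near 18S when denatured. Do not copy fraction numbers from the control, as magnesium-depleted subunits loosen and sediment more slowly.
3. Probe input and all fractions for the enzyme and both markers. Keep a protein as a marker after EDTA only if it tracks its own rRNA under your conditions.
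4. For each protein, calculate the released share as signal in light fractions without the matching rRNA over signal in all fractions. First scale every lane for how much of its fraction you loaded.
5. Verify loss of the polysome and 80S peaks, and check that the rRNA shows no damage beyond that natural break. A full-sized band near the top then argues for release instead of degradation.

An enzyme peak that follows one rRNA supports association with that subunit. If the enzyme ends up at the top, leave the assignment open, because EDTA can dislodge even true ribosomal components.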